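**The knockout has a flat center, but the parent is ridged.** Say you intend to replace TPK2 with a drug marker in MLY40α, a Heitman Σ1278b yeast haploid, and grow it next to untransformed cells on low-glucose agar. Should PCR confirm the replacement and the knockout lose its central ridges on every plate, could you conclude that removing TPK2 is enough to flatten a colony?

In haploids of this lineage, deleting TPK2 removes few wrinkles, if any, until RIM15 is lost as well. MLY40α already has a premature RIM15 stop, 1216G>T. It looks nearly normal, so the parental control gives no warning.

Sequence that site in parent and knockout, and keep your comparison if both show G. If either shows T, compare TPK2-positive and TPK2-deleted haploids with and without intact RIM15, all of one mating type. MLY41a supplies an intact starting point. Grow them side by side for six days on yeast extract and peptone agar with 0.5% glucose. A defect that shrinks with intact RIM15 should be reported as an interaction, while an unchanged defect supports your first reading.

*"Does anyone actually know why this happens?"*

Only in part. Deleting RIM15 does enhance the defect, and MLY40α typically shows a milder version of that enhancement. Its stop is the probable explanation, although some other variant in the strain could share the blame. You need not settle that to proceed. Take TPK2's own effect from the pair with intact RIM15, and make future knockouts in MLY41a.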